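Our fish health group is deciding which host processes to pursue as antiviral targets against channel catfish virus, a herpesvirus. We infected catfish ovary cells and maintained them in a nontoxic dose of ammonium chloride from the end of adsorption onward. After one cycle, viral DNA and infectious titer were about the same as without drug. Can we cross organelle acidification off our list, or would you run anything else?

Keep it on the list until you have moved the start of treatment. Uninterrupted exposure can conceal a stage at which a newly applied dose would greatly reduce virus production. That warning rests on limited picornavirus evidence, so it may not extend to a herpesvirus, but a few plates will tell you.

Begin by following DNA and titer through one synchronized cycle at your usual temperature. Then assign wells to receive the same dose immediately after adsorption, before exponential accumulation, midway through it, at its close or after it levels off. Spend your spare wells on the steep portion, where a brief vulnerability is easily skipped. If DNA rises earlier than titer, cover both intervals.

Pair each addition with a drug-free medium change, use a common endpoint and graph log10(treated/control) by dosing hour. If later dosing inhibits more than early dosing, check viability, viral protein synthesis and vesicle pH, and see whether bafilomycin agrees. Treat acidification as unnecessary only if the graph stays near zero with the organelles measurably neutralized.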